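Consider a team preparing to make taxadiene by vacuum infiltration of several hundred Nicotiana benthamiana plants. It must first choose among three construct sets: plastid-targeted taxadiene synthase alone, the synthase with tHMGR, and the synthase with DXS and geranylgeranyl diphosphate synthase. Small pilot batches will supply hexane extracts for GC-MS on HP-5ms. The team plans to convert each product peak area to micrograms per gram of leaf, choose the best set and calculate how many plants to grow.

Leaves overexpressing tHMGR accumulate a host compound that nearly coelutes with taxadiene, and they do so even without taxadiene synthase. Because the two share m/z 272, 257, 122 and 107, both total-ion and shared-ion areas overstate the yield. A production plan based on those areas may select the wrong constructs and call for too few plants.

The pilot should therefore include each booster set without the synthase, vacuum infiltrated like the rest. Full scans of booster-only, synthase-only and combined extracts are then compared for the host compound's extra ions at 218, 203, 175 and 147. An area is usable as it stands when the booster-only sample lacks the compound and the product spectrum matches taxadiene throughout. Other peaks must be resolved, and the first thing to try is a different oven program or column, tested on mixed synthase-only and booster-only extracts. An unresolved set has an undetermined yield.

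DXS with geranylgeranyl diphosphate synthase is the leading candidate, since it raises taxadiene severalfold. The team should size the batch from its verified taxadiene yield.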